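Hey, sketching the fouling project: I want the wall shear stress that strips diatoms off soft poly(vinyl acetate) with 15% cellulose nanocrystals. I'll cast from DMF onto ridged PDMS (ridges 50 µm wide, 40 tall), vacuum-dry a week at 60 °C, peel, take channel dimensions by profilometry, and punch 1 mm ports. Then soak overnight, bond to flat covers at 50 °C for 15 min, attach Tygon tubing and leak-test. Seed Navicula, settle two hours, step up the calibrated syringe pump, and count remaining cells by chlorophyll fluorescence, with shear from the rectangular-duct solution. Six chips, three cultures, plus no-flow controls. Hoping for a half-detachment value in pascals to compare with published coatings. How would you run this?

The number I need to trust here is wall shear, which is calculated from flow and geometry. In a wide duct it scales inversely with width and with height squared, and this nearly square one is similarly sensitive. Losing 20% of both dimensions would roughly double the shear at the same pump setting.

Residual DMF could harm the diatoms, but a week under vacuum followed by soaking makes that a lesser concern. Two hours of settling is reasonable for initial adhesion, provided the comparison coatings were tested similarly. Navicula cells are not tiny against a 40 µm channel, so the result will be a nominal wall shear, but that is still usable.

What bothers me more is measuring the channel before soaking and bonding. That works for glass and, at modest pressure, PDMS, because they keep their shape in water. Poly(vinyl acetate) takes up water, and cellulose nanocrystals increase that uptake. Water also weakens the stiffening nanocrystal network and lowers the glass transition to around room temperature. The soak should therefore swell the chip, and bonding at 50 °C puts an uncrosslinked polymer well into the range where it creeps. The channels could round off or partly close, then widen under pumping pressure. A narrowed channel would still pass the leak test, and all six chips could share the same bias.

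I would change the geometry, keeping the biology as planned. Cast the composite as a flat, anchored film, equilibrate it in the assay medium at the assay temperature, and use it as the floor of a rigid flow cell with a fixed gap of a few hundred micrometres, checking that your pump reaches the required flow. Then measure the wet gap optically at rest and under flow, and calculate shear from that. I am fairly confident the dry dimensions risk a substantially wrong half-detachment value, though I cannot predict the size of the error.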